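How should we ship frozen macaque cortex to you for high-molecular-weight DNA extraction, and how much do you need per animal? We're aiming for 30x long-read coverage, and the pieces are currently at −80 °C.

Ship it overnight on dry ice, and plan on about 100 mg per animal, ideally as two 50 mg pieces so there is a backup. That usually covers 30x, though 200 mg is safer for ultra-long reads or degraded tissue.

Keep the pieces frozen, without preservative, in prechilled, labelled screw-cap cryovials. If they need dividing, cut on dry ice and favour grey matter, since myelin complicates extraction. Use leakproof secondary packaging with absorbent inside a vented, insulated box holding 5 to 10 kg of dry ice.

Send early in the week, with tracking details, weights, postmortem intervals and any thaw history. Macaque tissue can carry B virus, so agree on classification with your biosafety office and the receiving lab first. International shipments also need CITES paperwork.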